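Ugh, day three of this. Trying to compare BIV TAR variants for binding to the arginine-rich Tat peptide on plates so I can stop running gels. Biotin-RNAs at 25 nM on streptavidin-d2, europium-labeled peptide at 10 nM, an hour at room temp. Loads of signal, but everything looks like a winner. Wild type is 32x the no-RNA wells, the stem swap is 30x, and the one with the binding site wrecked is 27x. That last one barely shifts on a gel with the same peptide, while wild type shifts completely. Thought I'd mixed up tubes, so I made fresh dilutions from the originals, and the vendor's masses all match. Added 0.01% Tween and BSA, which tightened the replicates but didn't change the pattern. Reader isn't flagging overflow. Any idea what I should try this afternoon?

My best bet is nonspecific signal, and I'd suspect the streptavidin format. With HIV Tat peptide and TAR, biotin-streptavidin detection can stay bright even without the binding site, possibly because the tetramer clusters weak, charge-driven contacts. BIV may not behave the same, so check this afternoon by adding a 100-fold excess of unlabeled wild type or mutant RNA before the peptide. Only wild type should remove most of the signal.

Alongside that, try competitor tRNA, since the peptide can also stick to the RNA backbone by itself, and Tween and BSA won't do much about electrostatics. If your gel recipe contains competitor or more salt, copy it.

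Run wild type, the wrecked mutant and no-RNA wells against yeast tRNA at zero and threefold steps from about 0.1 to 100 µg/mL. Do that at 50, 150 and 300 mM KCl, keeping the Tween and BSA and adding peptide last. Pick the condition with the best wild type to mutant ratio that still gives a comfortable signal. Expect to lose counts, and treat the mutant as your real background.

The next suspect is saturation. BIV Tat binds TAR tightly, so 25 nM RNA may make quite different affinities look alike. Drop the peptide to 0.5 to 1 nM and titrate each RNA from about 0.1 to 100 nM in your best buffer. Keep streptavidin-d2 constant, with enough sites for the top RNA concentration, and compare curve midpoints, since plateau heights also depend on dye geometry.

Less likely, the RNAs have formed duplexes or misfolded. If you refold for gels, do the same here. Otherwise, heat dilute RNA in magnesium-free buffer at 95 °C for two minutes and snap cool on ice before adding streptavidin.

If the mutant stays bright or wild type competes poorly, drop streptavidin, since moving biotin to the peptide is unlikely to help. Order short 5′-Cy5 wild type and mutant hairpins and repeat the controls with your europium peptide, or FLAG-peptide and europium anti-FLAG. A dimmer signal is fine if it's specific.

Then hold labeled wild type near its apparent Kd and compete with unlabeled variants. That's the better format for ranking anyway, because every well uses the same FRET pair. Once wild type and the mutant agree with the gels you already have, you can move to plates.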